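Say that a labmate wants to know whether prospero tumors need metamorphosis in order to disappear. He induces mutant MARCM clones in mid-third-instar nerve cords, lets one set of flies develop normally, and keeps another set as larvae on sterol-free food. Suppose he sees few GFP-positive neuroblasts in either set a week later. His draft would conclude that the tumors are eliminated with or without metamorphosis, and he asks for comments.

Counting green cells is the standard readout, but it cannot distinguish a lost cell from a lost label. That undermines this comparison. After metamorphosis, nearly all late-induced tumors really are gone. In larvae held on sterol-free food, they stop growing, and many of their neuroblasts persist with Miranda but without GFP. Two different fates can thus give similar pictures.

He should repeat the larval arm with dissections on days three and seven, adding siblings that get the same food but no induction. After staining for Miranda and GFP, he should survey Miranda over the entire cord. If clusters peculiar to induced animals gain GFP-negative members, he needs Miranda counts. A reasonable first approach is to make few clones per cord and count adjoining extra Miranda-positive cells, leaving out those at the siblings' normal neuroblast positions. If both markers decline, he should test for death and differentiation.

For now, he should present the larval GFP numbers as minimums and withhold the claim of elimination unless the Miranda-positive clusters dwindle too.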